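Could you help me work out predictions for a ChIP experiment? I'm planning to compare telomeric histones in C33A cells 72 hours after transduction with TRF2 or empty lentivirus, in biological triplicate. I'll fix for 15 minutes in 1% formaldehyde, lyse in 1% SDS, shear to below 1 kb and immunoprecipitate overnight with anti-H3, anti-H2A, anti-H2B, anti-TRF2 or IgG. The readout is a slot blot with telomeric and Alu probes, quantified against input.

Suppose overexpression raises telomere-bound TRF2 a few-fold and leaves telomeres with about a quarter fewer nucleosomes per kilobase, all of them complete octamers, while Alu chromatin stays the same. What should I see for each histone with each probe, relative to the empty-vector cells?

Histone ChIP was developed on ordinary nucleosomal chromatin, and it relies on the target being crosslinked, solubilized and accessible to antibody to a similar degree in the samples compared. Telomeres are unusual in their tight spacing, mobile nucleosomes and bound shelterin, but they are still mostly nucleosomal. Any fixed difference in recovery from Alu chromatin cancels when you compare telomeres with telomeres, and dividing by each sample's input corrects for changes in the amount of telomeric DNA.

What might not cancel is extra crosslinked TRF2 hiding histone epitopes. To imitate your proposed loss, it would have to prevent about a quarter of the telomeric recovery. That seems unlikely with a few-fold increase, since SDS lysis and shearing help expose epitopes, each octamer carries two copies of each histone, and the masking would have to affect three antibodies similarly.

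The opposite concern is that a fragment carrying several nucleosomes can still be captured after losing one, which would hide some of the decrease. This matters when capture approaches saturation. Crosslinked histone ChIP usually recovers a modest fraction of input, so recovery should stay roughly proportional to histone content, with perhaps slight compression towards no change.

You should therefore see telomeric H3, H2A and H2B all fall together to about 0.75 of their empty-vector values, measured as IgG-subtracted fractions of input. With the Alu probe, all three should stay near 1.0, so the telomere-to-Alu ratios will also be about 0.75. Absolute recoveries will differ between antibodies, but H2A/H3 and H2B/H3 should be unchanged because whole octamers are lost. Telomeric TRF2 should rise up to a few-fold, while TRF2 on Alu and IgG with either probe remain near background.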